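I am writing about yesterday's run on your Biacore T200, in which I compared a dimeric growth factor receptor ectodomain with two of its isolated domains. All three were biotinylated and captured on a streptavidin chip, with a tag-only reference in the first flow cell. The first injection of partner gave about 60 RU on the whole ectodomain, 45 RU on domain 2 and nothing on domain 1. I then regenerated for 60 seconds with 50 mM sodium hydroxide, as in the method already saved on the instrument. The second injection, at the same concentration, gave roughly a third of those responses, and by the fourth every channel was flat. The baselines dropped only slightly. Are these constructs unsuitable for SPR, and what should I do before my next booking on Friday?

Your constructs look suitable for SPR, and the likeliest explanation is that the sodium hydroxide denatured them. Biotin and streptavidin survive that treatment, so the proteins stay on the chip and the baseline barely moves while activity disappears. The first injection was encouraging and provisionally places the site in domain 2. Stripping the proteins would have lowered the baselines substantially, and partner left bound would have raised them.

For Friday, I would do the following:

1. Look at the dissociation after yesterday's first injection. If the signal was heading back to baseline within a few minutes, omit regeneration and simply wait in buffer between injections.

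2. Get a new streptavidin chip and fresh aliquots, as the old surfaces are unlikely to recover. Save your own method with the hydroxide removed from all cycles, including start-up. The usual conditioning before capture is fine.

3. Gel filter the partner into running buffer shortly beforehand, since aggregates dissociate slowly and can make regeneration seem necessary.

4. If dissociation really is slow, use single-cycle kinetics, with five rising concentrations in threefold steps around the expected KD and one long final dissociation. Run matching buffer cycles first.

5. If you must regenerate, scout on a spare surface with 15 to 30 second pulses, trying 1 M sodium chloride, then 2 M magnesium chloride, then 10 mM glycine from pH 3 down to 2. Take the mildest that restores baseline and keeps binding within about 10% over five cycles. If none works, the Biotin CAPture kit lets you load fresh protein every cycle.

If dissociation allows, begin with three identical partner injections without regeneration. Matching responses confirm the diagnosis, whereas a continued decline suggests instability, in which case try fresh partner and run at 10 to 15 °C. Include domain 1 again at equimolar capture and up to your highest partner concentration, because a single injection could have missed weak binding.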